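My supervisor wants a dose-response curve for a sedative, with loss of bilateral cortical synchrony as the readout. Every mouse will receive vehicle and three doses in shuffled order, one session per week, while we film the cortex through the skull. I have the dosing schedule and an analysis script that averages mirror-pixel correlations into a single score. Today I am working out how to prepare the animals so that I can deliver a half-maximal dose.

Most people would reach for Metabond or superglue, but both can harden with blind spots, feeding meaningless pixel pairs into my curve. I will seat the coverslip on NOA61 instead, remove bubbles under magnification while it is still liquid, and UV-cure last, with the eyes shielded. I will omit pretreatment, because urea/detergent clarity would probably fade between doses and EDTA shows no clear benefit. This adhesive has an uneven record elsewhere, so I will inspect each window after surgery and before every dose, excluding hidden pixels and their counterparts.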